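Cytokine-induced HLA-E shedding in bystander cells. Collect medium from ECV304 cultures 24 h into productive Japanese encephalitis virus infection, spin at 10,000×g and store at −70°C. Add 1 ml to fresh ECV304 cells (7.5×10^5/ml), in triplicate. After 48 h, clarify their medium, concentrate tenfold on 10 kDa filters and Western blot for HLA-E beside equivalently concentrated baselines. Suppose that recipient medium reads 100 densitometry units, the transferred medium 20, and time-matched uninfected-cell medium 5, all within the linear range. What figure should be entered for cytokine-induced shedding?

Subtracting carried-over HLA-E and basal release suggests 100 − 20 − 5 = 75 units. That figure represents cytokine action only if the recipients stay uninfected, however. A 10,000×g spin leaves the roughly 50 nm virions in suspension, and −70°C preserves infectivity. These susceptible cells therefore receive live virus, with 48 h for several replication cycles. Infection could account for much or all of the increase.

No figure can be entered for cytokine-induced shedding. Record about 75 units as net release caused by infectious conditioned medium. Repeat with UV-inactivated or virus-depleted medium, confirmed non-infectious by plaque assay, beside identically treated mock medium, and use neutralising antibodies to assign any remaining effect to cytokines.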